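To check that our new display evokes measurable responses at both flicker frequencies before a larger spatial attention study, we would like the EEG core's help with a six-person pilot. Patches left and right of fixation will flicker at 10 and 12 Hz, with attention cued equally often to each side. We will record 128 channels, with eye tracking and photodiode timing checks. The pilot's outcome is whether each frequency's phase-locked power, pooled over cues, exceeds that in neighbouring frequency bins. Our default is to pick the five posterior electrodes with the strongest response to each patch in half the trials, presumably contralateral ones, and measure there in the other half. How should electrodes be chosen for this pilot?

The electrodes need only reveal whether each patch evokes a measurable response. Picking the strongest five of many channels favours chance peaks, but measuring in separate trials removes that bias, provided that whatever drove a false selection does not recur in both halves.

Patch position determines where the response appears. Contralateral maxima are plausible, although cortical folding can move them to the midline or the other side. Ranking all posterior electrodes within each person accommodates this. Eye tracking covers shifts of gaze, and the photodiode covers faulty flicker timing.

The cue both boosts the attended response and lateralises alpha activity. Because cues are equally frequent and pooled, neither attention state is systematically favoured, and the pilot makes no attention comparison for selection to distort.

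The two flickers also generate harmonics and interaction terms, but the main ones, such as 2, 8, 14, 20, 22 and 24 Hz, miss both targets. An electrode that sees both patches can therefore still separate them.

Both frequencies do, however, lie in the alpha band, and a person's alpha topography will recur across halves. Phase-locked averaging suppresses spontaneous power roughly in proportion to trial count, so fifty trials, for example, would reduce it fiftyfold while preserving a driven response. A clear response should thus dominate the ranking. Yet the neighbouring bins shrink by the same factor, so averaging does not flatten the alpha peak relative to them. If a patch evoked almost nothing, the rule could select alpha-rich electrodes, and a sharp alpha peak near the flicker frequency could exceed its neighbours in the held-out half too. That would be a false pass in just the situation the pilot should detect. Distinguishing the two requires no different electrodes or extra recording, since randomising phase across trials destroys a driven response but leaves the expected alpha residue unchanged.

The default should therefore be kept: choose the five strongest posterior electrodes per person and patch in half the trials, whichever side they fall on, and measure in the other half. The one precaution is to confirm that the held-out excess over neighbouring bins is larger than that obtained from the same trials with their phases randomised.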